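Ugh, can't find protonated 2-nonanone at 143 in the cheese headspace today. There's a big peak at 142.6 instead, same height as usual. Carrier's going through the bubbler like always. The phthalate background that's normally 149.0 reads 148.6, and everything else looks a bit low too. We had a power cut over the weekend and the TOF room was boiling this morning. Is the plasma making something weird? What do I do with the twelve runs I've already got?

Your mass calibration has shifted, and the plasma is almost certainly fine. The phthalate has moved by the same 0.4, so 142.6 is your protonated 2-nonanone. New plasma chemistry wouldn't move every peak down.

A shift of about 2,700 ppm is a lot for heat alone, so first check whether the restart loaded an old or default calibration or tune file. Compare the TOF voltage readbacks with your last good day and check that the vacuum has recovered. Then get the room back to normal, let the electronics settle for a few hours and recalibrate with your usual calibrant. You should get 143.143 for nonanone and 149.023 for the phthalate. If the calibration fails to find its peaks, widen the search window or assign them by hand. If the voltages are off, resolution is poor or the masses keep wandering at a steady temperature, call the engineer, as a high voltage supply may have suffered.

Keep the twelve runs, because they should be recoverable. Copy the raw files and recalibrate each one separately, since the error may have changed through the morning. Use at least two, preferably three, known ions spanning your mass range. Besides 149.023, candidates are protonated acetone at 59.049 and the phthalates at 279.159 and 391.284, if you normally see them. Don't just add 0.4, because the error usually varies with mass. Leave nonanone out of the fit so that it serves as an independent check, and compare the first and last scans to see whether you need a lock mass correction within each run.

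Then extract all your peak areas again, as the old windows will have missed them. The normal peak height is encouraging, but the heat may have warmed your samples and bubbler, changing the headspace and humidity. Rerun one or two samples once the room is cool, and if they agree within your usual scatter, use all twelve.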